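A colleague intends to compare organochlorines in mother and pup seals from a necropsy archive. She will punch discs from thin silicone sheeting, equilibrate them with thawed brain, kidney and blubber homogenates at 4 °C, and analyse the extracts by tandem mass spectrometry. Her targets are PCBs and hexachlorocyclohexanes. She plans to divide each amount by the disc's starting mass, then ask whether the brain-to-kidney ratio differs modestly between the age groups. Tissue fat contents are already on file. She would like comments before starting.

The pairing is sensible, but the calculation needs another measurement. Discs absorb lipid just as sheets do, and the contaminants in that lipid are extracted with everything else. A more selective detector cannot tell where in the disc a molecule came from.

Expect weight gains of around 1%, widely scattered. If that is all equilibrated lipid and the lipid/silicone partition coefficient is 23, each 1% inflates the result by 23%. The error will not cancel neatly in her ratio, because silicone gains about half as much in brain as in kidney. The fat contents on file would rank those organs backwards, and one shared value would erase the difference.

I recommend these changes.

1. Weigh every clean, dry disc on a microbalance to obtain m. Make the discs large enough to weigh well, since 100 mg of silicone may gain just 0.3 mg, and supply enough tissue to keep depletion under 5%.

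2. After equilibration, wipe each disc, rinse it briefly in water, dry it and reweigh it. Divide the increase by m to obtain f.

3. Begin with triplicate discs and blanks for each tissue, to establish whether the increase is larger than the weighing noise.

4. Compare the increase with the lipid extractable from those discs, after subtracting blanks. If some of the weight is water or residue, treating it as lipid would overcorrect.

5. Calculate C = A / [m(1 + Kf)], where A is the blank-corrected amount and K is the compound's lipid/silicone partition coefficient. Multiply C by K for lipid-based values.

6. Obtain specific coefficients for the hexachlorocyclohexanes. The rough fallback of 23 is available for her PCBs but does not suit these compounds.

If the checks pass, she should proceed with each disc's own gain, moving to organ means wherever noise swamps the individual weighings.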